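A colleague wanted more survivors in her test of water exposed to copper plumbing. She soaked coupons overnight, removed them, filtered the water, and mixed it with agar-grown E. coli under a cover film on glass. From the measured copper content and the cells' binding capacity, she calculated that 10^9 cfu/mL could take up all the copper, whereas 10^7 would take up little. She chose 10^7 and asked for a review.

Her choice is sound. Binding calculations can exaggerate protection when the film rests on metallic copper, where killing seems largely independent of density, perhaps because the metal keeps supplying ions. Labs disagree on that, so it needs checking wherever metal is present. Her coupons came out before the cells went in, leaving a fixed dose that cells can deplete. She should proceed, keeping cell number × capacity per cell well below the total dissolved copper. With pre-culture and timing unchanged, she can confirm the kill by running her old and new densities together against copper-free controls.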